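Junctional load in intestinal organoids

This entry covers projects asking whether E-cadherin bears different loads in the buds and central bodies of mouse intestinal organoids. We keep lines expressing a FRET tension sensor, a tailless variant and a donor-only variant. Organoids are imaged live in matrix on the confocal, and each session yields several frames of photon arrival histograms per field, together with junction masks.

1. Fit the summed field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. Individual junctions are too dim for this. Use one exponential if two are unjustified.
2. Choose the window's end by one automatic goodness-of-fit criterion, because late background lengthens estimates.
3. Pool each junction's frames and refit with τauto and the response fixed. Record only τsignal, because the fast part is probably autofluorescence and averaging would restore it.
4. Confirm that donor-only reads longest. It marks zero FRET, leaving zero force undetermined.
5. Inspect the tailless line for junctional localisation and matching lifetimes in buds and bodies. Differences shared with the sensor suggest artefacts.
6. Compare tailless and sensor means before any subtraction. Tailless is ordinarily shorter, but sparse evidence from two mouse embryo nuclear envelope sensors shows that truncation can invert the order.
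7. Inhibit Rho-kinase alongside vehicle, and test mean and variance under stretch, to establish force dependence. Tailless qualifies as a baseline only if relaxation lowers the sensor towards it.
8. Report bud versus body within the sensor across independent cultures, since nothing here calibrates piconewtons.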